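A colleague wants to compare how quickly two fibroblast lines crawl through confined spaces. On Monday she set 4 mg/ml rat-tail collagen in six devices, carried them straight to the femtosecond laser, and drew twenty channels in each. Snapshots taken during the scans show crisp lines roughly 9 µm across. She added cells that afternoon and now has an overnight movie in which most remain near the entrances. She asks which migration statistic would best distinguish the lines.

Before choosing a statistic, she needs to establish that the cells had anywhere to go. Her snapshots probably show cavitation bubbles, which last from tens of seconds to two hours. When collagen is written straight after setting, the lumen closes as its bubble collapses. Cells waiting at the entrances may therefore say nothing about either line's ability to migrate.

I would repeat the preparation with one major change: leave the set gels hydrated for about 24 hours before writing. At that age, this collagen can retain perfusable channels around 8 µm wide. She should calibrate the dose at her working depth in a spare day-old gel, write the devices, and wait for all gas to disappear. Next she should measure cross-sections by confocal reflectance and flow 0.5 µm fluorescent beads through. Only devices that pass should receive cells. Beads cannot settle the matter in Monday's devices, because cells also obstruct flow.

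A day is a working interval with qualitative backing, so the bead check matters. Once she has verified channels, she can compare entry rates and crawling speeds.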